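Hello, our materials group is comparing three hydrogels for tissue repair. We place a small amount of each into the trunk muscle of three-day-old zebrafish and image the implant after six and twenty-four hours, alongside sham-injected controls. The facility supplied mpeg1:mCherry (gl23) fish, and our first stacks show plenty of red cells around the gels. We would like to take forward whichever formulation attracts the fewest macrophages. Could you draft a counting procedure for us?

Please add a neutrophil label before ranking the gels. Your line can put mCherry in a subset of neutrophils as well as macrophages, so a gel that draws more neutrophils could be rejected for a macrophage response it never caused.

1. **Breed for two colors.** Mate your fish with mpx:GFP (i114), and implant only larvae expressing both reporters.
2. **Capture the full depth.** Take red and green stacks spanning the implant and surrounding tissue. Image red-only and green-only siblings to choose thresholds and detect leakage between channels.
3. **Standardize the region.** Keep the implant size consistent and count within a fixed distance of its surface, using a matching region in shams.
4. **Identify cells in single planes.** Projections can merge neighbors. Tally red-only cells as R, green-only cells as G, and cells with both colors throughout the same outline as D. A red cell holding only green inclusions belongs in R.
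5. **Assign the totals.** Rank gels on R per larva, which is your macrophage count. Report G + D as neutrophils.
6. **Track the overlap.** Calculate D/(R + G + D) for every gel and sham at both times. The ratio D/R shows how far a red count would have overshot.
7. **Verify the identities.** Record a brief movie, in which D cells should look rounder and travel faster and more directly than R cells. Repeat the deciding comparison in a csf1r reporter line, omitting the pigment cells that it also marks.

I cannot tell you how large the problem will be around an implant. With these lines, double-positives can approach 15% of labeled cells at a six-hour tail wound, yet be rare at a laser-injured heart. Even those estimates rest on little evidence, so do not borrow either as a correction. Step 6 will give you the figure for your own materials.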